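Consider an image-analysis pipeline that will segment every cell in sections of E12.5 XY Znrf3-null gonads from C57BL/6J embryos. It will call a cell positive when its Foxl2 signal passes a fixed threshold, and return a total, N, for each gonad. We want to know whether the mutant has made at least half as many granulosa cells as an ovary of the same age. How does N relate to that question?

In this genotype, granulosa cells are not the only source of Foxl2. Supporting-like cells are greatly expanded and express more of it than in normal testes. Hence N = G + S, where G and S are the granulosa and supporting-like cells passing the threshold, and N overstates G by S.

Supporting-like cells express Pax8, which offers a way to gauge S. Their Pax8 is lowest where their Foxl2 is highest, so weak signal must count. Apply Foxl2/Pax8/Sox9 RNAscope to a few mutants and to stage- and strain-matched XX and XY controls, confirming that weak Pax8 exceeds negative-control background. For each group, let f be the fraction of would-be granulosa cells carrying Pax8.

Then Nf cells are ambiguous and N(1 − f) lack detectable Pax8. Nf need not equal S, since other cell types express Pax8 and very faint cells go undetected. Both quantities must therefore be called marker-defined.

Compute the mutant-to-ovary ratio using N, and again using N(1 − f). If both fall on the same side of one half, keep N. If they straddle it, try co-staining every gonad and report the two classes separately.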